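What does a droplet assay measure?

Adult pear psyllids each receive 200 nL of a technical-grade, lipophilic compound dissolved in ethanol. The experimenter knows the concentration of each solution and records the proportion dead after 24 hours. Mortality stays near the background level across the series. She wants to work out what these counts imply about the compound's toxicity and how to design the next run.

The applied dose is D = cV, with D in ng, c in mg/mL and V in nL. Only a fraction, f, passes through the waxy cuticle. If an internal dose K kills half the insects, then, treating f as constant, the observed LD50 is K/f.

Survival can therefore mean either large K or small f. Complete dissolution fixes c without ensuring a useful f, and raising D leaves the two explanations entangled.

It follows that delivery should be addressed first. Use ethanol containing 0.01% (v/v) Tween-80, made by diluting a 1% stock hundredfold. The surfactant probably increases f and can lower the LD50 by a factor of ten or more. Make all dilutions in this vehicle so that only dose varies, and apply it to controls too. With control mortality C below 0.10 and treated mortality T, fit (T − C)/(1 − C) against log dose, and report the vehicle.

The mechanism is unconfirmed and the evidence covers few compounds. Test it here using identical doses with and without surfactant, each with its own control.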